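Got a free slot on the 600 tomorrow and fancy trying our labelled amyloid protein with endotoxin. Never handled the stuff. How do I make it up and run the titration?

I'd use smooth E. coli LPS, such as O111:B4, whose O-antigen helps it disperse more easily than rough LPS or lipid A, though it still forms micelles. Choose a purified grade if available, since crude preparations carry nucleic acid and protein. Inhaled powder can cause fever, so wear gloves, add liquid directly to the vial in a safety cabinet, and sonicate it capped.

Today, make a 10 mg/mL stock in your exact NMR buffer, for example 20 mM phosphate at pH 6.5 to 7, without magnesium or calcium. Vortex for several minutes, warm to about 50 °C, bath sonicate for 10 to 15 minutes, and refrigerate overnight. Slight opalescence is normal. Use glass or low-binding tubes, freeze spare aliquots, and work in mg/mL because the molecular weight is poorly defined. Tomorrow, sonicate briefly again and check the pH.

Start with freshly prepared monomer, ideally straight from size exclusion, at about 50 µM in 500 µL with 5 to 10% D2O. Make two samples, one for LPS and one for matching buffer additions. That control matters because LPS can accelerate amyloid formation, and ordinary ageing also removes signal. For a disordered protein, run at 10 to 15 °C to slow aggregation and amide exchange; otherwise use your usual temperature.

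Record a reference HSQC or SOFAST-HMQC, then add stock to cumulative volumes of 2.5, 5, 12.5, 25 and 50 µL, covering roughly 0.05 to 0.9 mg/mL. Mix by gentle inversion, wait ten minutes, and acquire for 20 to 30 minutes with identical settings, plus a quick proton spectrum. Check peak heights before adding more, as a whole domain can disappear at a few tenths of a mg/mL.

Expect fading peaks more than moving ones, since protein bound to LPS aggregates tumbles slowly. Plot dilution-corrected intensity ratios along the sequence: a local dip suggests the binding region, while loss across a domain identifies that domain without locating a site. If everything vanishes immediately, restart with tenfold less LPS, though this may not reveal shifts. If nothing changes, go to 2 mg/mL. Repeat the last spectrum an hour later, as continuing loss suggests aggregation, and save both samples for a thioflavin T check with an LPS-only blank.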